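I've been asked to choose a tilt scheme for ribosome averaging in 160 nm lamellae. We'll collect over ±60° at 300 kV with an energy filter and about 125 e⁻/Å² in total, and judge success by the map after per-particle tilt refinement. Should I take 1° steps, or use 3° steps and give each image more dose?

The choice is 121 images at about 1 e⁻/Å² or 41 at about 3. I'm inclined towards stronger images, but extra signal is no use against blur built into the specimen. Is that what I'm up against?

It would be a concern if I wanted longer CTF fits. In untilted lamella images, this increase raises confidence while fitted resolution stays tied to thickness, probably through the spread of defocus.

But my measure is the map after per-particle refinement, a step that has to locate particles in individual tilts and does appear to benefit from more dose in each. For ribosomes under these conditions, 3° gives better refined averages than 1°, and template matching is just as good. My inclination holds, so I'll set up 41 images, 3° apart, at about 3 e⁻/Å² each.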